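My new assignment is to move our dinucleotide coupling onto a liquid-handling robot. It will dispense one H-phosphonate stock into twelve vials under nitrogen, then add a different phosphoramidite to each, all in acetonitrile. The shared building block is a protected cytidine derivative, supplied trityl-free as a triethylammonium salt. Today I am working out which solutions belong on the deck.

Everything depends on that stock dissolving. The supplied salt might form a slurry, and swapping activators would not clear it. I will therefore pretreat the batch as though it still carried DMT.

Per millimole, that means 12 mL dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane for 10 minutes, followed by 18 equivalents of pyridine. I will concentrate it unwashed and chase three times with anhydrous acetonitrile. No activator reservoir should be needed. This may not suit every nucleoside, so I will verify a clear stock and one successful vial first.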